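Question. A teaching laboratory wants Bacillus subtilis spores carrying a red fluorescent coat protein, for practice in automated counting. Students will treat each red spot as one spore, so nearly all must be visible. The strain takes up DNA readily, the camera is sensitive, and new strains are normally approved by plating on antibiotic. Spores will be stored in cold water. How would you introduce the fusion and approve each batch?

Model answer. The customary approval tests an early requirement, whereas the exercise depends on a late one. Whenever several steps separate the two, failures along the way are counted as successes. In pooled editing of essential bacterial genes, for instance, damaging variants remain detectable soon after editing and vanish during further growth, probably because spare enzyme capacity delays the harm.

A resistant colony likewise proves only that a viable spore carried the marker. It says nothing about whether the mother cell made the fusion or attached it to the coat. Approval by plating could therefore pass a batch that students would consistently undercount.

I would integrate the fusion in single copy at the amylase locus, keeping its native promoter and ribosome binding site. With exosporium proteins in another Bacillus, replicating plasmids can leave many spores dark even at over 99% marker retention, whereas integration labels more than 90%, though less brightly. The cause is unknown, so the same behavior in this coat is only a suspicion. To approve each batch, I would select 300 spores in brightfield and determine the fraction brighter than an untagged control.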